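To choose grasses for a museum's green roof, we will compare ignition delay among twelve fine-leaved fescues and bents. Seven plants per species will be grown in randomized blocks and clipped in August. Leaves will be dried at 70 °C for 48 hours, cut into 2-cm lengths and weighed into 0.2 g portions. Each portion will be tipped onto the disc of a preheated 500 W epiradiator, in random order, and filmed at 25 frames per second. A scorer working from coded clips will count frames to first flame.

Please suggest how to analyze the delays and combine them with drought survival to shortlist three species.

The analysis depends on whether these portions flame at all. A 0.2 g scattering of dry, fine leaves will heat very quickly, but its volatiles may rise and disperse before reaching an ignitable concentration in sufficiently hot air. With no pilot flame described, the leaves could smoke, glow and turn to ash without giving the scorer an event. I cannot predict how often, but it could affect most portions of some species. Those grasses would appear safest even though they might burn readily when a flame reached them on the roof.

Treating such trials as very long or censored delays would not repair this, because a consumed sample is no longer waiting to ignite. A usable delay also has a lower bound, so how soon might such quickly heated leaves catch? Calculation will not settle whether they char or flash. Experimental evidence, though sparse, indicates that fine grass laid directly on the disc usually ignites almost instantly, which would leave twelve species bunched near zero however finely you counted frames. Dropping a few spare portions on your disc would show this within minutes.

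The heating should therefore be reduced before any harvest is burned. Mount a 2-mm mesh roughly 1 cm above the disc, where 370–400 °C tends to give delays of a second to a few seconds. Adjust it with your thinnest and thickest leaves until both flame reliably and well after placement, then leave it fixed. Fit log delay with species as a fixed effect and block as a random effect, keeping seven plants as the replicates and giving flameless trials no credit. Shortlist the three longest delays among species with acceptable drought survival, and break ties on survival.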